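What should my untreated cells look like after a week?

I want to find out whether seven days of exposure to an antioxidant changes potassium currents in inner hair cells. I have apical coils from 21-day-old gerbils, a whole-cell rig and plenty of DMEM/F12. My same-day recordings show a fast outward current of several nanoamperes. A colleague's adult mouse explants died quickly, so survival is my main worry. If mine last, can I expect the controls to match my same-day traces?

Best answer: They should survive, but expect different traces. Apical inner hair cells from gerbils this age stay recordable for at least eight days. In ordinary medium, however, the fast BK current disappears by about day 5, leaving a large, slow delayed rectifier. The immature inward rectifier, I_K1, also returns, reaching about 100 pA by day 8.

The reason is that millimolar calcium closes most resting transducer channels, removing a depolarising current that keeps the cells mature. Your antioxidant could look inert simply because neither group has any BK current left.

1. Grow the coils at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin.
2. Make the change that matters most, which is to buffer free calcium to an endolymph-like 40 µM. This takes roughly 2.2 mM HEDTA, but check it for your medium. It preserves more BK current than adding 40 mM potassium does.
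3. Compare treated coils with both acute tissue and vehicle controls cultured equally long.
4. Step from −84 mV to about −25 mV and read BK current at 0.7–1 ms.
5. Subtract that reading from the current at about 160 ms to get the delayed rectifier.
6. At −124 mV, take peak minus steady deactivating inward current as the mature KCNQ4 component.
7. Hyperpolarise from −64 mV to find I_K1, which activates instead of deactivating. Do not fit leak at very negative voltages, or you will subtract it away.
8. To check dependence on transduction, add 50 µM d-tubocurarine to some low-calcium dishes. BK loss should resemble that in ordinary medium.

Don't take a normal resting potential as reassurance, because I_K1 can replace the KCNQ4 current with little voltage change. These timings rest on few cells, so confirm them in your own controls.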